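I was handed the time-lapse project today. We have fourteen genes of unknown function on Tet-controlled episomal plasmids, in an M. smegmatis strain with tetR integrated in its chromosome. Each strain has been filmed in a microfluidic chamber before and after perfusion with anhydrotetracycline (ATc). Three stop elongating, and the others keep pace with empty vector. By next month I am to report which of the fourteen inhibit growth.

The usual move would be to classify genes by elongation rate after ATc, but that assumes ATc fully releases TetR. Leftover repression can hold a protein below the level that stops growth, and no microscope can fix that. More ATc or less repressor may not fix it either.

So I need to put all fourteen plasmids into cells without TetR. I will electroporate equal amounts into one batch, alongside empty vector, a known inhibitor and no DNA. The same preparations go into the TetR strain, where normal yields without ATc will clear the DNA of blame.

After plating dilutions on selective agar, I will divide each construct's colonies per microgram by empty vector's in that host, then repeat independently. Inhibitors should fall roughly a thousandfold or more, whereas harmless inserts can fall tenfold. I will start with a cutoff of 0.01 and check it against my scatter, since it rests on limited evidence.

A reproducible hit on film or plates counts. Genes normal in both are non-inhibitory at the expression achieved, once I have sequenced promoter and insert from their repressor-free colonies.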